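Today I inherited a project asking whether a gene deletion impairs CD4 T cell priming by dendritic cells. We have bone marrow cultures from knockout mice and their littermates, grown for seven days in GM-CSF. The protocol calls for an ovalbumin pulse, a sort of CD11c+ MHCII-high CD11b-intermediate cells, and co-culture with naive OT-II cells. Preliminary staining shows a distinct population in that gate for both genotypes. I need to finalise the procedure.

A comparison of priming per cell only works if I plate comparable cells, so I should consider what this gate contains. High MHCII is misleading when mouse marrow is grown in FLT3L. There, half or so of the cDC2 gate can consist of CD115+ CX3CR1+ precursors that take up plenty of antigen yet barely stimulate naive T cells. A genotype with more precursors would look defective. In that system I would sort CD115− CX3CR1− cells and use CD83 to distinguish maturity.

These cultures were grown in GM-CSF, where the MHCII-high CD11b-intermediate gate already holds almost exclusively mature DCs. The existing sort suits the question, and I will follow it.

1. I will harvest each mouse's culture in the same way, keeping animals separate.
2. I will pulse with 100 µg/mL ovalbumin for 30 minutes and wash well, reserving an unpulsed portion.
3. I will stain on ice for viability, CD11c, MHCII and CD11b.
4. I will sort live CD11c+ MHCII-high CD11b-intermediate singlets with identical boundaries for both genotypes, note their frequency, and rerun a little of each sample to check purity.
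5. I will count viable DCs and titrate them against 25,000 naive OT-II cells per well, labelled with a division dye. Controls will be T cells alone and T cells with unpulsed DCs.
6. After three days, I will measure dye dilution and live T cell numbers.
7. I will compare the titration curves, treating each donor mouse as one replicate.

If the knockout consistently needs more DCs to drive the same proliferation, I can read that in the ordinary way, as weaker priming by its GM-CSF-derived DCs.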